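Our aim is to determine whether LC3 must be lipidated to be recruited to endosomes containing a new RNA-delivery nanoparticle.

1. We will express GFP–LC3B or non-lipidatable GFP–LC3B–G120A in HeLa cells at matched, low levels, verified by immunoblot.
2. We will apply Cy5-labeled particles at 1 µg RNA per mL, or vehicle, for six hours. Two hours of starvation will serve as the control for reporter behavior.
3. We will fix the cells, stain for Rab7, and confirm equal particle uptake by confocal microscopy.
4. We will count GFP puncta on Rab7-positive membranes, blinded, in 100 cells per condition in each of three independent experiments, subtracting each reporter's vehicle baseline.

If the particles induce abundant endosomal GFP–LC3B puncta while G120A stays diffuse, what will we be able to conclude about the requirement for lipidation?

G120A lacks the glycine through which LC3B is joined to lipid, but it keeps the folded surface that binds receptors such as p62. Would it necessarily gather on these endosomes if protein binding were enough? That depends on what else is competing for the same partners. These cells still contain untagged LC3 that can be lipidated, and a membrane anchor could give that protein a large advantage. The mutant might therefore stay diffuse because it cannot be recruited, or because a better competitor has taken its place. The expression, uptake and starvation controls would look the same in both cases.

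I would remove the competitor by adding ATG5-knockout HeLa cells, checked for absence of LC3-II, and putting both reporters through the same treatments in both lines. Each combination needs its own vehicle subtraction, because knockouts can collect LC3 in p62 aggregates. Recruitment of both reporters in knockouts would make lipidation dispensable. Recruitment of neither, with particles still reaching Rab7 endosomes, would support a requirement.

From the outline as written, we could conclude only that G120A is not recruited while endogenous lipidated LC3 is available. Whether lipidation is required would remain unresolved.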